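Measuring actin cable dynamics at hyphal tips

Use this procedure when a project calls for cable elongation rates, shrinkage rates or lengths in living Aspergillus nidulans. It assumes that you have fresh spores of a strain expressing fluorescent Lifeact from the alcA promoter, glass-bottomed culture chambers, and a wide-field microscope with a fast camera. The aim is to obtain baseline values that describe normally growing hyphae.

1. **Prepare minimal medium with 2% threonine and 0.01% glucose.** This choice matters most. Glycerol, the standard carbon source for moderate alcA expression, already gives enough Lifeact to make cables elongate some six times too slowly and grow about three times too long. Colony size gives no warning. Threonine induces the promoter while trace glucose represses it, and together they give less Lifeact than glycerol does.

2. **Dispense the glucose from a stock solution.** The useful range is narrow. With none, expect swollen tips, extra branches and stable meshes. With 0.1% or more, expect almost no fluorescence.

3. **Grow overnight at 28°C and image without changing medium.** This preserves the expression level you have set.

4. **Calibrate every new strain in the chambers you will use.** Try several glucose levels close to 0.01% and adopt the dimmest that allows tracking. Then standardize inoculum, volume and culture age, since glucose consumption may alter expression.

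5. **Acquire an image every 100–200 ms for 30–60 s.** Cables change within seconds. Analyse only those that remain in focus, dividing the change in length by the time elapsed. Report growth and shrinkage separately, along with length immediately before disassembly.

6. **Inspect the outcome.** Tips should have a normal shape, with cables around 2–5 µm long and rates around 0.4–0.6 µm/s. Long, tangled cables or rates close to 0.1 µm/s point to excess Lifeact and call for a little more glucose.

7. **Compare with GFP-tropomyosin in a separate strain where possible.** In a doubly labelled cell, Lifeact affects the cables seen by both markers. Keep an alcA-driven tropomyosin reference on 2% glycerol, which matches native expression. The mixed medium leaves it without clear cables, and threonine alone slows them.

8. **Report the values cautiously.** Evidence for the recipe is sparse, and cables may remain somewhat long and slow. Recalibrate for any other marker, copy number, promoter or species.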